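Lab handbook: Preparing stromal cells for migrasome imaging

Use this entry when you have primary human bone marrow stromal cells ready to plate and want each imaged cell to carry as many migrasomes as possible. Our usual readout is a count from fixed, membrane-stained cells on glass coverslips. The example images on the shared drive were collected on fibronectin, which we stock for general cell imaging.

1. Coat with poly-L-lysine at 5 µg/cm². These cells also form migrasomes by retracting their edges in place, so good migration does not guarantee high yield. Expect more than on fibronectin, collagen IV or laminins, probably because fibres adhere better.
2. Fix at about 24 hours and inspect the whole circumference, because migrasomes can surround a stationary cell.
3. Compare median counts with fibronectin controls in three independent runs, because evidence for the advantage remains sparse.
4. Choose fibronectin or laminin-411 when you need trails, because those require crawling cells.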